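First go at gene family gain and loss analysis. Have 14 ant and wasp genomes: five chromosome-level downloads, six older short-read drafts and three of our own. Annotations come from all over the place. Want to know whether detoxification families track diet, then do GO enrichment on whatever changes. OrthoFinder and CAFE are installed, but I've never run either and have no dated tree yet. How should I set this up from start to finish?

Start by making the annotations comparable, because pipeline differences masquerade as gains and losses. Run Hymenoptera BUSCO, flag assemblies below about 90% complete or with excess duplication, then soft-mask repeats and reannotate all 14 with BRAKER using the same protein evidence. Keep the longest isoform per gene and remove transposon proteins.

Run OrthoFinder, then build an IQ-TREE species tree from the single-copy orthologues. Date it with MCMCTree, or more simply with chronos in ape, using a few published calibrations. CAFE needs it rooted, binary and ultrametric.

Give CAFE5 the orthogroup counts, setting aside families with 100 or more copies in any species. Estimate an error model, fit a single lambda, then try two to four gamma categories, repeating runs to check convergence.

Curate P450s, GSTs, carboxylesterases, UGTs and ABC transporters against the genomes with BITACORA or miniprot, since drafts split or collapse tandem arrays. Short-read drafts from heterozygous females, unlike haploid males, can also carry alleles as extra genes, faking gains and GO enrichment despite low BUSCO duplication. Map their reads back: unusually low depth and SNP density in a family suggest split alleles, while high values suggest collapsed copies. Test counts against diet using phylogenetic regression, and check whether assembly quality predicts them too. Map diet onto the tree early, because your power depends on the number of independent shifts.

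Finally, assign GO terms with eggNOG-mapper and run topGO at the family level, using only the families CAFE tested as background. Repeat without the worst drafts to see which conclusions hold.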